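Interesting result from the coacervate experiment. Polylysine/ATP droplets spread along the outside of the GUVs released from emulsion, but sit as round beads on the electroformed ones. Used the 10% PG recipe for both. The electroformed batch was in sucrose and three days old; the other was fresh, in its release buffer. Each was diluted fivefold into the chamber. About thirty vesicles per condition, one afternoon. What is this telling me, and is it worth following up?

It most likely means the two samples differ in surface charge or buffer, and it deserves a couple of days of controls. For now, you have one preparation of each, however many vesicles you counted.

I would check the buffer first. A fivefold dilution leaves 20% of each original solution, and polylysine/ATP wetting is sensitive to salt and especially magnesium, which binds ATP. The more interesting possibility is that the emulsion vesicles are more negative and attract polylysine more strongly. If you make them by fusing small vesicles in fluorinated oil, PC can be lost more readily than PG, so a 10% recipe could end up at 20% or more. Carryover of Krytox, if you use it, would also add charge. Age and tension could also contribute, since slack membranes deform around droplets more readily.

Make both batches on the same day, match their osmolarities, and wash them into one buffer. Label them with different dyes, mix them in one passivated chamber, and add a single coacervate preparation. Measure contact angles from confocal stacks across three independent preparations, swapping the dyes once. For a quick preview, add 20% vesicle-free release buffer to the electroformed sample and see whether the beads spread.

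If the difference vanishes, a salt and magnesium titration should show whether you can tune the wetting. If it survives, compare zeta potentials and electroform a series at 10, 20 and 30% PG. Spreading at higher PG would suggest that your emulsion vesicles carry more charge than their recipe says, which matters for any binding experiment using them. Enrichment may vary with lipids and droplet size, so measure the released PG:PC ratio by LC-MS before lowering the starting PG to compensate.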